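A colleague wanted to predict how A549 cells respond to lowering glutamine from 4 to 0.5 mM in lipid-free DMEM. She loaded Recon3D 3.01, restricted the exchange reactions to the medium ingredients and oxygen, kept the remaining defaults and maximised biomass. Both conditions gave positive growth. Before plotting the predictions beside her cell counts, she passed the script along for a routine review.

These growth rates cannot be used yet, because restricting exchanges leaves the sinks open. One of them supplies triglyceride, giving the model carbon and energy that could mask a need for glutamine.

She should close sinks and demands, and expect growth to vanish in both conditions. Phosphatidylcholine, phosphatidylethanolamine and phosphatidylserine depend on generic acyl groups, and the network has no way to build Rtotal, Rtotal2 or Rtotal3 from its own fatty acids. Extra glutamine will not help.

The remedy is a reversible cytosolic reaction turning one each of stearoyl-CoA, palmitoyl-CoA, oleoyl-CoA and octadecadienoyl-CoA into four Rtotal-CoA. She also needs Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. Measured fatty acid proportions can replace the assumed equal ones, provided CoA balances.

Before rerunning, she should test each donor with a temporary demand. Choosing linoleoyl-CoA as the diene is a likely mistake, as human cells cannot synthesise linoleate. Phospholipids and biomass should then form on her medium, while a model denied all uptake should produce no ATP or carbon. Passing these checks establishes feasibility, although the lipid fluxes remain unvalidated.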